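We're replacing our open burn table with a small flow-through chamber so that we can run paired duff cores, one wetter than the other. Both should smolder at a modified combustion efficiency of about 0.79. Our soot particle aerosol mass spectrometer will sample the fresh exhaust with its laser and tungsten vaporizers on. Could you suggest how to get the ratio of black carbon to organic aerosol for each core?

Most people would start by adding up every carbon cluster, but in fresh smoldering duff smoke that gives a higher ratio than thermal-optical analysis. Roughly nine-tenths of the apparent black carbon signal comes from C₅⁺ upward, likely through laser charring of organics. Counting just C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48) brings the ratio back into line. Since your chamber is new, collect parallel filters for thermal-optical analysis and test both sums against them. Keep the full sum if it matches, stop at C₄⁺ if only that matches, and otherwise use the filters.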